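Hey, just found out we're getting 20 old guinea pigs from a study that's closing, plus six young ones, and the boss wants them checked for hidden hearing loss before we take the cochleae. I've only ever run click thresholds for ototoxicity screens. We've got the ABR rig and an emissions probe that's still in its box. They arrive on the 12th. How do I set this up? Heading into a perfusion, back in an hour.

You're looking for reduced ABR wave I at levels above threshold despite preserved thresholds and emissions, confirmed by synapse counts.

1. Before the 12th, confirm protocol coverage, calibrate the probe, check its distortion in a coupler and rehearse on an animal if possible. Request the animals' noise and drug histories.
2. Plan on about four animals daily, mixing ages. Ketamine and xylazine at around 40 and 5 mg/kg is typical, but agree dosing for old animals with your vet. Hold them at 38 °C and check for wax and middle ear fluid.
3. Record DPOAEs at 2, 4, 8, 16 and, if possible, 32 kHz. Use an f2/f1 of 1.2, L2 from 20 to 70 dB SPL and L1 10 dB higher.
4. Run ABRs at those frequencies with 5 ms pips, alternating polarity, 21 per second and 512 sweeps, from below threshold to 90 dB SPL. Keep electrode positions consistent, save waveforms and measure wave I from peak to trough at each level. In aging mice, 60 dB can track synapse counts better than 80 dB. Guinea pigs may differ, so check both against your counts.
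5. Perfuse the cochleae promptly with 4% paraformaldehyde, postfix for two hours, decalcify in EDTA and stain for CtBP2, GluA2 and myosin VIIa. Pilot the staining first, since overfixation weakens GluA2, then count blind at matching frequencies.

Expect some old animals to have ordinary hearing loss too, and analyze those separately. If the probe isn't ready, tone ABRs plus outer hair cell and synapse counts will still do.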